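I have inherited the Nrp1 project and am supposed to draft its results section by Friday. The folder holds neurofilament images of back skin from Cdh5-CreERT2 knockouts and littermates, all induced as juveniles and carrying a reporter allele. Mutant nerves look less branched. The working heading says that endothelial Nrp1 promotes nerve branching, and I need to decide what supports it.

My trouble is the word "endothelial." Perineurial cells make VE-cadherin too, and this driver recombines them. Losing a receptor in the nerve's own sheath could change branching, and littermates cannot exclude that.

I can start by staining spare thick sections for CD31 and neurofilament, then looking plane by plane for labeled, CD31-negative sleeves around large bundles. Next I need to know whether those cells express Nrp1 and lose it. I'll sort on the reporter, since a CD31 gate would lose them, and find the cells with Krt19, Slc2a1, Itgb4 and Perp but no Pecam1.

The request that matters most is a Krt19-CreERT cross, which spares skin vessels. I'd count branch points per labeled nerve against reporter-bearing controls, match hair cycle stages, and check the follicles it also targets. Reduced branching would support the sheath. No change might only mean sparse deletion. The precedent is slim, so I won't predict either outcome.

Keeping "endothelial" would take a driver shown to spare perineurium. Friday's heading will say "Cdh5-expressing cells," and the text will name both candidates.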